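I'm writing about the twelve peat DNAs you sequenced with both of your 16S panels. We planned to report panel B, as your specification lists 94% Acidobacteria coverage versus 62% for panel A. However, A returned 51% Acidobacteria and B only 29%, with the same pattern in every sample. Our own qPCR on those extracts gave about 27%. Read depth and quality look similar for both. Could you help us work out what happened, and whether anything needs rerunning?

Panel B is still the better one to report, and a full rerun is unlikely to be needed. Its 29% agrees well with your qPCR result of 27%, while the consistent difference across all twelve samples points to a systematic bias in A.

The coverage figures describe the share of reference Acidobacteria sequences that the primers match, so they don't reliably predict even the direction of bias. A poorly covered phylum still gains read share if it amplifies better than the community average. The likeliest explanation is that A amplifies the Acidobacteria common in your peat well but underamplifies other groups, inflating the percentage. Going from 29% to 51% requires only about a 2.5-fold advantage over the rest of the community.

The quickest check is to compare the existing taxon tables. Look for groups that are substantial in B but scarce in A, particularly Verrucomicrobia and Planctomycetes, then remove them from both and recalculate. If the percentages converge, those missing groups explain the gap, which qPCR for them on the same extracts can confirm. If the excess instead sits in one or two acidobacterial lineages, preferential amplification of those is more likely. Either finding supports using B. We can also rescore both panels against references for your dominant lineages, using plain mismatch counts alongside weighted scores, which may overstate losses when annealing is permissive.

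The other possibility is a processing difference. Check that both tables use the same database version and treat unclassified, archaeal and organelle reads alike. Compare losses at read merging too, since good raw quality can hide selective loss of longer amplicons. These problems usually need only reanalysis.

Before citing the qPCR as confirmation, check that both its assays had good efficiency and that its total bacterial primers differ from B's, as shared primers can share a bias. If doubt remains, shotgun sequencing of two or three extracts would be more informative than repeating the panels. Otherwise, report B as relative 16S abundance, with the qPCR in support and a brief note on A.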